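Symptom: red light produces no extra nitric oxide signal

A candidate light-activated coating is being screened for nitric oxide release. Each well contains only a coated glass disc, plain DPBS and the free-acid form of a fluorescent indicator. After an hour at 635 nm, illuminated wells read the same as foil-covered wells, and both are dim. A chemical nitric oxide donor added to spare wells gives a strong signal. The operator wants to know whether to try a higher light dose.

Yes, proceed to an ordinary dose series.

Dim shams and a missing response in plain DPBS would call for a buffer check if living cells were the source of the signal. Their response to red light can depend on respiratory fuel, rising with pyruvate, disappearing without substrate and reversing with succinate. These wells hold only glass, coating, saline and dye. Nothing is respiring, so there is no reason to add pyruvate.

1. Measure irradiance at the disc position and confirm that the coating absorbs at 635 nm.
2. Increase exposure time at constant irradiance, with covered discs held at the same temperature for each duration.
3. Include lit and covered uncoated discs in dye to measure any direct effect of light on the indicator.
4. Subtract the matching uncoated blank, then compare lit with covered wells.
5. Confirm any increase with a nitric oxide scavenger.

The donor control shows that the indicator works in this buffer. If the series stays flat, report no detectable light-triggered release over the doses tested.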